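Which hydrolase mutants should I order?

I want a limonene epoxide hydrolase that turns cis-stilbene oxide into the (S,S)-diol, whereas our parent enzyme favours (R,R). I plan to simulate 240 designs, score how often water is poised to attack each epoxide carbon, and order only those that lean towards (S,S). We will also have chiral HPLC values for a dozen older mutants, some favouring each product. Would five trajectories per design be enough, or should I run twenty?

Neither will do. With this enzyme and substrate, counting near-attack conformations names the wrong enantiomer about half the time, and extra trajectories don't help. You would throw away real (S,S) producers.

Run your protocol on the older mutants first. It must recover both preferences and beat always guessing the commoner one. Expect failure, in which case reject nothing on counts. For a few designs, DFT transition-state energies can suggest direction only. Evidence for that is thin, so apply the same test first. Choose your winners by chiral HPLC.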